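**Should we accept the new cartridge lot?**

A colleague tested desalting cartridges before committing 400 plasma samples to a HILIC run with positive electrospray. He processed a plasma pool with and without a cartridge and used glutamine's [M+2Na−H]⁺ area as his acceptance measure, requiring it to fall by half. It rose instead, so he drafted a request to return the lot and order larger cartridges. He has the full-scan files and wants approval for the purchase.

The purchase should wait, because a working cartridge could fail his test. Glutamine is polar and typically follows sodium off an amide column, where ionization is heavily suppressed. Its adduct area reflects roughly recovery × ionization efficiency × adduct fraction. Removing over 90% of the sodium can improve efficiency enough to enlarge the peak, with the remainder still supplying adducts.

He should first reopen his files and integrate the sodium formate cluster at m/z 226.95. A fall of around 90% would support keeping the lot. That trace also shows which polar amino acids elute after sodium and may gain adduct area. Losses are expected only for early, less polar ones such as leucine, while valine may be unchanged. This pattern has thin support, so he should verify it before approving the batch.

1. Treat 100 µL of the pool with 300 µL of cold acetonitrile. Apply the supernatant to a conditioned 30 mg mixed-mode strong cation exchanger, retaining the flow-through.
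2. Collect elutions of 500 µL of methanol and then 500 µL of 1:1 methanol and water, with 0.0125% ammonium hydroxide in both. Concentrated ammonium buffer would wash sodium into the sample.
3. Merge all three portions, evaporate them and reconstitute in 100 µL of 90% acetonitrile.
4. Assess absolute protonated and adduct areas separately against matched precipitated-only controls.
5. With labelled analytes infused after the column, inject both extracts and solvent. Graph 100 × (extract signal / blank signal) − 100 for each ion. A less negative value at glutamine's retention time after cleanup supports reduced suppression.
6. Test for saturation using eight spike levels, of which at least five must read within ±15% of nominal.
7. Examine an extraction blank for plasticizers, and check any required choline, thiamine or arginine for losses.

If sodium removal, recovery and linearity are satisfactory, he should accept the lot and replace his glutamine criterion with the cluster signal.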